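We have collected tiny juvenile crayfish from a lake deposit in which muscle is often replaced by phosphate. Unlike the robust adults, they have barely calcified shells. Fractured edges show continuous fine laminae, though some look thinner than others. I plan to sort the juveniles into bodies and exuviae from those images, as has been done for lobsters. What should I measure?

Measure what is inside the animals. Although crayfish are related to lobsters, lightly calcified juveniles might behave like thin-shelled prawns, whose moults can stay fully laminated. The link with calcification is untested, so treat lamination as uninformative until you have checked it. Fractures also give unreliable thicknesses, because they break unevenly and layers separate.

Verify that juveniles themselves routinely preserve muscle in these beds. Survey each under white light and 365 nm ultraviolet. Shell also glows, so sample seemingly hollow individuals spectroscopically, using several 1 mm² spots and a 410 nm long-pass filter. Scale each spectrum to its maximum and match it against the deposit's muscle and cuticle.

Muscle identifies a carcass. A well-exposed juvenile lacking expected muscle is a moult, particularly if the carapace alone is missing and burial was quiet and quick. Leave the remainder unassigned, and record your grounds throughout.

Only then compare cuticle between groups. For thickness, use flat sections from one body position in many juveniles of similar size.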